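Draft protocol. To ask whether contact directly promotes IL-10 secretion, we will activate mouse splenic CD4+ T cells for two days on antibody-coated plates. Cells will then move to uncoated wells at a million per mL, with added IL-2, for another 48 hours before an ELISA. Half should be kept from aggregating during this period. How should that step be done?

Comments. The undecided step has to change how cells meet for two days without otherwise changing the cells. Yet populations often maintain their condition through local exchanges, so dispersing them can alter their overall state as well as the interaction under study.

Rocking is convenient, but IL-10 secretion depends on activation. If the rocked cells settle to a lower level, their reduced output would exaggerate the direct need for contact.

In human CD4+ cells, gentle agitation can lower surface CD25 and ICAM-1 despite earlier activation and added IL-2. Loss of clustering is a plausible, untested explanation. Results are not uniform among labs, and whether mouse cells behave this way is something to check. I suggest rocking, with these additions:

1. Activate each mouse's cells together, then divide them into identical rocked and static plates at equal volume and density.
2. Measure CD25 and ICAM-1 intensity on all live single cells at the split and at 48 hours.
3. Calculate log2(rocked/static) for each mouse and marker. Consistently negative values would indicate a lower activation baseline.
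4. Verify that rocking reduces aggregates without costing viability.
5. If the markers fall, report the IL-10 difference as a composite of agitation, contact and activation, and limit contact another way by blocking LFA-1 in static wells.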